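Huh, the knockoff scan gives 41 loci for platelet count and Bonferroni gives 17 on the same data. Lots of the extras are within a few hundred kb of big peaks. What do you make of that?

I suspect that many of the extras are echoes of the big peaks. FDR control should find more than Bonferroni, but that clustering makes 24 new loci unlikely. In order of likelihood:

1. One signal is being counted several times. Neighbouring windows can tag the same causal variant, especially an untyped one. Merge hits within 500 kb to 1 Mb, identically for both methods, and recount.

2. Some are real secondary signals, which are common for platelet count. Report these as additional signals at the same locus.

3. The knockoffs reproduce local LD poorly, so null variants near strong peaks beat their copies. Suspect this more if you paired hidden Markov model knockoffs with marginal p-values (each window tested alone), which can exceed the target FDR even for common variants. Check that each copy correlates with variants outside its LD group as its original does, and measure FDR on simulated traits with known causal variants. If either check fails, regenerate them by sequential regression, as in KnockoffScreen, with wider flanks and coarser LD groups if needed, and recheck.

The quickest test is to refit each extra with the lead variants from the 17 loci as covariates. Echoes will collapse, while independent signals will keep most of their effect. Low r² with the lead isn't enough, because a huge peak can leak through weak LD.

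If the results stay ambiguous, fine-map with SuSiE using in-sample LD, and look up the survivors in a large published platelet GWAS. Your FDR target applies to the original selections, so the merged list or the extras alone may contain a higher share of false positives.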